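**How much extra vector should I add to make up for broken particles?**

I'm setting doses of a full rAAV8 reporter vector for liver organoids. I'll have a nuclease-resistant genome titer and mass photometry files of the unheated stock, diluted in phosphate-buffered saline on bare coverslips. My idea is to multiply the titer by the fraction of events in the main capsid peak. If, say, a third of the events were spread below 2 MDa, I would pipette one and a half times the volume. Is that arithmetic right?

**Best answer:** The arithmetic works, but that fraction does not measure intact vector, and you could overdose your organoids by half. Unheated full rAAV8 measured your way shows broad counts under 2 MDa even when ultracentrifugation finds nothing smaller than a capsid. They most likely arise from capsids briefly touching the glass, though a little real debris isn't excluded.

Reopen the files with negative masses visible. Those are particles leaving the surface. Look for a spread on both sides of zero, and calculate leaving/(landing + leaving) in matching positive and negative capsid windows for each recording.

Then measure your diluent alone. If it shows the spread, sort out the buffer or instrument. If the spread requires vector and tracks leaving events, blank subtraction won't fix it.

Should you see a distinct positive peak near 0.7–1 MDa, compare nuclease-treated and mock-treated aliquots. Loss only with enzyme identifies DNA. To establish fragments, use sedimentation velocity ultracentrifugation (20,000 rpm, 20°C, 230 and 260 nm).

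Leave the broad counts out of the calculation and dose from your genome titer.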